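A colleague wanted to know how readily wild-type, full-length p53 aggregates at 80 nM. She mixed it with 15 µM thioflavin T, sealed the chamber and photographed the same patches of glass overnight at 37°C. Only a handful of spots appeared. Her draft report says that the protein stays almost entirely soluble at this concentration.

The conclusion is premature, because the dye may have prevented aggregation. Dilute p53 can be inhibited by 10 µM thioflavin T, whereas 1 µM makes individual aggregates visible without appreciable interference. She should repeat the run at 1 µM, alongside reactions containing 0, 0.5 and her original 15 µM. After incubation, she should bring all four to the same dye concentration and compare particle number, area and brightness. The right dose is the smallest that shows particles live and reproduces the dye-free result. A molar excess is unnecessary.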